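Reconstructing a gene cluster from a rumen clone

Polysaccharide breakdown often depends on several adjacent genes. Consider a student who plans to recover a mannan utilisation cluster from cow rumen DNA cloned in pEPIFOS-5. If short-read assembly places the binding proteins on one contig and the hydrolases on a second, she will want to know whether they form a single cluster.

Adding the contig lengths cannot answer her question. A clone of this type can hold two inserts, separated by two full vector backbones in one circle, and still yield contigs totalling an ordinary 30 kb or slightly more. Closing the apparent gap on paper would unite genes that need not share an organism. Such circles may arise during ligation or by fusion inside the cell, but their origin has not been tested.

The structure is resolved with long reads. The student assembles the entire circle, retaining vector, and seeks reads that pass from one insert across a complete backbone into the other. She confirms the assembly using an enzyme that cuts within the inserts alone, as cleavage in the vector can produce identical fragments from a double circle and two independent fosmids.

Inserts divided by vector receive separate annotations and taxonomic assignments, and subcloning identifies which confers activity. She describes a single cluster only when reads or a sequenced PCR product bridge the contigs with no backbone between them.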